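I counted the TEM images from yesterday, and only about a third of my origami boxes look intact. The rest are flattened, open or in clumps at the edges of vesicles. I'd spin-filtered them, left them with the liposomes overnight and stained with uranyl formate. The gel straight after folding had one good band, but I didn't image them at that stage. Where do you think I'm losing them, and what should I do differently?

My best bet is that many are collapsing on the grid, since hollow boxes flatten easily as stain dries. That explains the clumps at vesicle edges less well, so you may have two problems. One good band also doesn't prove the lids were ever closed.

Image freshly folded boxes, filtered boxes, and filtered boxes left overnight with and without liposomes. Count about 100 of each, scoring flat, open and clumped separately, and run the liposome-free samples on a gel.

1. If they're flat throughout but the band stays sharp, suspect staining. Use fresh 2% uranyl formate on freshly glow-discharged grids, skip water washes and score areas of thicker stain.
2. If damage appears only with liposomes, membrane binding is probably distorting or clustering them. Try 30 to 60 minutes and fewer anchors, if they carry any. Match the liposome buffer's magnesium and osmolarity to the boxes, since dilution can destabilise them.
3. If it appears after filtering, spin at about 2,000 to 4,000 g, wash with folding buffer and avoid concentrating heavily. PEG precipitation or gel extraction are alternatives.
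4. If they're open from the start, check the lid staples and screen magnesium and annealing time.

Vesicles also collapse in negative stain and can drag boxes together, so if only that sample stays ambiguous, use cryo-EM before redesigning anything.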